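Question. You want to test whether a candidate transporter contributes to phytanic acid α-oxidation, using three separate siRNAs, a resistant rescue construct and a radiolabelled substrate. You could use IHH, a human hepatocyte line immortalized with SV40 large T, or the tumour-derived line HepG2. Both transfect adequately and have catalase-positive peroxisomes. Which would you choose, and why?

Model answer. Off-target silencing is already covered by the separate siRNAs and rescue. What remains is whether the pathway runs at all in the host. An organelle can be present with one function missing, and disrupting that function then changes little.

Here catalase demonstrates import by peroxisomal targeting signal 1, but α-oxidation needs phytanoyl-CoA hydroxylase, which uses signal 2 (PTS2). IHH lacks the PTS2 receptor, PEX7. Its α-oxidation and plasmalogens are thus markedly reduced despite normal β-oxidation, and an essential transporter could appear dispensable.

Choose HepG2. Verify PTS2 import separately by staining for peroxisomal thiolase, which should be punctate, and measure baseline α-oxidation in pmol per hour per mg protein before silencing. Control skin fibroblasts also serve if liver origin is unnecessary. Should the project extend to plasmalogens, use the fibroblasts, and measure the HepG2 stock against them before trusting it, as its levels can be very low.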